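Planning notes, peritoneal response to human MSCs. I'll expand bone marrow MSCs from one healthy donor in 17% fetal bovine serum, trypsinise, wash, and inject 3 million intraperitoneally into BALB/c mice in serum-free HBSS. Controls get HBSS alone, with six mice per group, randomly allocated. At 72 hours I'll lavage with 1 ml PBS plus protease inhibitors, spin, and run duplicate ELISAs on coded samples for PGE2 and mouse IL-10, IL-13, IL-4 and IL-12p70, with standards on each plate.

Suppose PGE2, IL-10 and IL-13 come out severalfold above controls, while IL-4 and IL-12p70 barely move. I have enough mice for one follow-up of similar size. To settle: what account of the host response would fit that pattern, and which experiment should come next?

The cytokines can be traced to the host, provided the mouse assays do not cross-react with human proteins. Lavage dilutes them, and spinning discards whatever is cell-bound, but both groups are handled alike, so recovery differences are unlikely to explain selective severalfold rises. Flat IL-4 and IL-12p70 mean only that neither accumulated at 72 hours, since an early pulse could have been consumed.

PGE2 is less easily assigned, because the molecule is identical in both species and MSCs make it. It is cleared quickly, however, so the measurement reflects recent synthesis. By 72 hours, many injected cells will probably have died or lodged in aggregates on the omentum, making host macrophages a plausible major source, although surviving MSCs may contribute. Protease inhibitors do not stop synthesis during handling, so the lavage should be kept cold and include indomethacin.

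Further upstream, the injection delivers human cells, some dying cells and bovine proteins retained despite washing, none of which is present in HBSS. Three million foreign cells are a substantial stimulus, and their engulfment can itself induce PGE2 and IL-10. This could explain much of the pattern without any property unique to MSCs. Donor variation is a smaller concern. It could readily change the magnitude, but is less likely to reverse the pattern, and additional donors would all share the same foreign-cell stimulus.

The pattern fits an innate, regulatory and type 2-leaning host response, plausibly involving IL-10-producing macrophages and IL-13 from innate lymphoid cells, without evidence of Th1 polarisation. The next experiment should test whether it requires MSCs, using about four mice each for HBSS, the same MSCs, and equal numbers of human fibroblasts grown in the same serum and washed identically. Matching responses would favour a general reaction to cultured human cells, whereas a clearly stronger MSC response would justify later work on mechanism and donors.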